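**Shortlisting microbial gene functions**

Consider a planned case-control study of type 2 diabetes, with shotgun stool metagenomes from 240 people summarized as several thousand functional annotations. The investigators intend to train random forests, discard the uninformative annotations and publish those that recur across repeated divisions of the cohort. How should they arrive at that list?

The usual choice is to rank by SHAP, which has the stronger theoretical footing. However, when each ranking is cut at its knee and a feature must survive every split, SHAP yields smaller lists than Gini importance. With functional annotations, its list is often empty from the first round while Gini's is not. AUC is similar, so performance does not reveal the loss. The reason remains unsettled, and the longer list is not necessarily truer.

Make ten 80/20 splits and train 20 forests per training set. Average their Gini importances, sort them in descending order and retain the annotations above the knee, where the curve flattens. Refit on the survivors for up to five rounds. At the round with the best median AUC, tabulate annotations retained in all ten splits, in at least eight and at least once.

Because the comparison varies between laboratories, compute both metrics from the first-round forests and count unanimous annotations, at each knee and at equal list lengths. Confirm that Gini's extras are not simply features with many distinct values, which it favors. Unless these checks go against it, publish the Gini shortlist.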